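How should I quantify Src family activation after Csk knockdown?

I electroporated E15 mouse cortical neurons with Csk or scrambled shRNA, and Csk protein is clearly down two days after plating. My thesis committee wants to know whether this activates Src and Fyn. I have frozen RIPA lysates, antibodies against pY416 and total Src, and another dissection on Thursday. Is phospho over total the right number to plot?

Best answer: That ratio could stay nearly flat despite real activation. Csk is recruited to the plasma membrane, while some Fyn sits near the nucleus with little Csk around it. This unaffected pool probably dilutes the response, and dividing by total Src won't separate it out.

Use Thursday's neurons to enrich the membrane pool:

1. Label intact, paired cultures with 0.5 mg/mL sulfo-NHS-biotin in PBS for 30 minutes at 4°C. Quench twice with 50 mM glycine.
2. Lyse in buffered 1% Triton X-100 with protease and phosphatase inhibitors. Leave out SDS, because the kinases are unlabeled and must stay attached to surface proteins.
3. Clarify, save some input, and capture the rest on streptavidin beads.
4. Wash, elute, and blot pull-down and input together for pY416, using constant proportions and unsaturated loads.

Calculate R = pull-down pY416 / input pY416, then test knockdown R / scrambled R against one across preparations. Show both signals too, since a rising pull-down with steady input supports local activation. Evidence for this approach is limited to one shRNA, so confirm with a second. The antibody cannot tell Src from Fyn.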